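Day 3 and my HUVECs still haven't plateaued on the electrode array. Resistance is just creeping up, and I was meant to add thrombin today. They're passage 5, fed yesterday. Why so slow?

Most likely nothing is wrong. HUVECs often take three or four days to plateau, because the junctions keep tightening after the cells have covered the electrodes. Passage 5 is normally fine, and yesterday's feed can add some drift.

The quickest check is to look under the microscope and, if your instrument records it, at capacitance at 32 to 64 kHz. An unbroken cobblestone layer with low, flat capacitance means coverage is complete and the barrier is just maturing. Gaps or falling capacitance mean they're still filling in, usually from light seeding or poor recovery after thawing, and need another day or two. If they're patchy and rounded, suspect the coating. If they're large, flat and barely dividing, suspect tired supplements or early senescence, and try fresh complete medium.

I'd go ahead today if they're confluent, resistance is near your usual value, and drift is only around 1 to 2% an hour or less. Thrombin gives a sharp drop within minutes, which is easy to separate from a slow creep. Normalise each well to its pre-addition baseline and include vehicle wells. If you're unsure, try one spare well with 1 U/mL. A clear fall, bottoming out within about 30 minutes and recovering over a couple of hours, is a good sign for the rest. If there are gaps or resistance is still climbing steeply, feed and run tomorrow.

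Serum inhibits thrombin, so if you switch to low-serum medium, allow one to two hours for the trace to settle. Add the thrombin as a prewarmed 10x stock without touching the bottom, since cooling and full medium changes cause dips of their own.

For a more predictable plateau next time, treat gold electrodes with 10 mM cysteine for 10 to 15 minutes, rinse, coat with gelatin or fibronectin, and seed about 60,000 to 100,000 cells per square centimetre. If they're still climbing slowly at day 5, thaw an earlier passage.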